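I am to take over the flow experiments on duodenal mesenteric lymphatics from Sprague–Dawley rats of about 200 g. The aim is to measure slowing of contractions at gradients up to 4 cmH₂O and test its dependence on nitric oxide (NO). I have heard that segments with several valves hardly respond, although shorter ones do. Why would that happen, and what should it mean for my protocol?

The effect itself is clear. With three or four valves and plain Krebs-albumin, I should expect about nine vessels in ten not to slow. The likely reason is that a longer segment has more resistance, leaving too little shear to release much NO. That is not established, though I know the endothelium can still make NO without added arginine.

Most two-valve segments respond, with frequency roughly halving at 4 cmH₂O, albeit variably. Most long ones given luminal L-arginine respond too. I cannot treat either contrast as proof of the cause, since animal batch, preparation or the way flow is driven could account for part of it.

My protocol will run as follows.

1. I will mount two-valve segments on resistance-matched pipettes with tips near 100 µm outer diameter, filled with Krebs containing 0.5% albumin.
2. I will equilibrate them for 45–60 minutes at 3 cmH₂O and 37°C, then superfuse with albumin-free Krebs.
3. I will record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O.
4. I will return to 3/3 for up to ten minutes and require at least 75% of baseline amplitude.
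5. If a vessel ignores flow, I will check its endothelium with 1–10 µM acetylcholine, which normally cuts frequency by about a third.
6. I will repeat the gradients after 20–30 minutes in 100 µM bath L-NAME, which should abolish the response. I will avoid 1 mM, because it progressively weakens contractions even without flow.

Could I keep long segments by adding 1 mM arginine? That would suit conduction mapping, but arginine competes with L-NAME, so the slowing often persists and would not show independence from NO. Blocking unsupplemented long segments would prove nothing either, as they barely respond to begin with. I will use two valves and no supplement, with each vessel as its own control.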